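A hasty reader of a rat spleen stain would call every CD4-positive lymphocyte a T cell. That habit comes from mice. In rats, most B cells in the region called the marginal zone also display CD4, and they swell the apparent T-cell count.

Similar haste turns every spot of tagged Mmm1 protein in yeast into a contact between mitochondria and the endoplasmic reticulum. Some spots, for unknown reasons, lie away from mitochondria. The cases share an error of inference: finding a marker on the target does not establish its absence elsewhere.

**Worked case**

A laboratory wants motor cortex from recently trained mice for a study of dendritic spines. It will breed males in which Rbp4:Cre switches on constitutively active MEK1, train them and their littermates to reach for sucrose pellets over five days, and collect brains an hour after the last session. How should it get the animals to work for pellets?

The design rests on one supposedly selective driver. Just as CD4 includes extra cells and Mmm1 extra spots, a driver may include extra organs. This one is known for cortical layer V but also recombines in liver. Unlike a miscount, the result cannot be corrected with a second stain, because the animal itself has changed. A routine feeding schedule could lose mutants before any brains were collected.

These mice have enlarged livers, and even restriction that preserves 90% of body weight can bring illness and death, although the mechanism is unproven. Avoid chronic restriction. Give at least a week of home-cage pellets, two days of chamber habituation and two of shaping. Fast all mice for only 2-4 hours before a single daily 5-minute session. Begin with the shortest fast, inspect body condition daily, and lengthen it within that range only if healthy mice reach too little.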